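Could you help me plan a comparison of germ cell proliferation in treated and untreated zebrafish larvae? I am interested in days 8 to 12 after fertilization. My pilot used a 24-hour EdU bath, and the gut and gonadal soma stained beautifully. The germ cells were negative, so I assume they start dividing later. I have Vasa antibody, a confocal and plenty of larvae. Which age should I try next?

Keep your ages and change the readout. An EdU bath can miss dividing germ cells throughout this window, however good the soma looks. Phospho-histone H3 (pHH3) avoids the need for uptake.

1. Fix stage-matched larvae overnight in 4% paraformaldehyde at 4°C, then hold them in methanol at −20°C for at least 16 hours.
2. Rehydrate, digest with proteinase K and block. Apply mouse anti-pHH3 and rabbit anti-Vasa overnight at 4°C.
3. Reveal pHH3 with an HRP secondary and fluorescent tyramide, titrated against a no-primary control. Use a fluorescent secondary at 1:500 for Vasa, and add DAPI.
4. Take optical sections at most 5 µm apart, and count germ cells whose whole nucleus is stained as positive.
5. Compare groups using 100 × positive germ cells / all germ cells per gonad, as a relative measure only.

Take most care over amplification and scoring. You might expect pHH3 to be too sparse, but this approach can mark around half of normal germ cells at day 10.

Labs have had mixed results, so verify yours with germ cell counts every other day from day 8 to 14, and check death with cleaved caspase 3.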